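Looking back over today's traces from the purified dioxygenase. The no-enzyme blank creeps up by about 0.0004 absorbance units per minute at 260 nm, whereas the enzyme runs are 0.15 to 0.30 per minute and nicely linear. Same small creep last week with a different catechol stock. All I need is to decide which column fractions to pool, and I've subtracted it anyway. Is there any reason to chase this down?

No, go ahead and pool. Your blank is less than 0.3% of even your slowest enzyme rate, so it couldn't change which fractions you choose, even without subtraction.

The creep is almost certainly catechol slowly oxidising in air, perhaps with a little instrument drift, and seeing the same thing with two stocks fits that. Keep making the catechol fresh and holding it on ice, and choose your fractions on activity and how clean they look on a gel.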